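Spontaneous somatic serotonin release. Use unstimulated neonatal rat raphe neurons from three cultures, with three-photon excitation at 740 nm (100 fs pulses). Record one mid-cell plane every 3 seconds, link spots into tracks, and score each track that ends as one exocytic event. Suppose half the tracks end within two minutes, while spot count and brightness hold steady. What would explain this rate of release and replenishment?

A track ends whenever a spot stops being detectable in the imaged plane, which need not involve fusion. Three-photon excitation confines the signal to a slice roughly 1 µm thick within a soma perhaps 10–15 µm deep, so an axial movement of about half a micrometre can remove a spot.

That distance is easily covered. With a rough diffusion coefficient of 0.001–0.01 µm² per second for a vesicle or small cluster, the typical axial displacement in two minutes is 0.5–1.5 µm. Motor transport could cross the slice within a few frames, also breaking the links between them. Movement alone is therefore sufficient to end about half the tracks. Since equal numbers enter and leave, it also predicts constant spot count and brightness.

The release interpretation demands much more. A two-minute half-life means turning over about 35% of the visible store per minute, without stimulation and with exactly matched refilling. Moreover, a mid-cell plane meets the plasma membrane only at its perimeter, so spots vanishing in the interior cannot be fusing with the cell surface there. Bleaching is a weaker explanation, because substantial bleaching should progressively dim the spots, although arrivals from other planes could conceal some.

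The likeliest explanation is thus movement into and out of the optical section, with some tracking failures. Real exocytosis may contribute a small fraction, but these data provide neither a release rate nor a replenishment rate. To measure release, collect rapid small z-stacks and count only abrupt losses at the cell surface that do not reappear in adjacent planes. Compare these with whole-soma serotonin content, depolarized cells and cells in calcium-free buffer with an intracellular chelator. Most of the original track endings should turn out to be spots that survive just above or below the plane.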